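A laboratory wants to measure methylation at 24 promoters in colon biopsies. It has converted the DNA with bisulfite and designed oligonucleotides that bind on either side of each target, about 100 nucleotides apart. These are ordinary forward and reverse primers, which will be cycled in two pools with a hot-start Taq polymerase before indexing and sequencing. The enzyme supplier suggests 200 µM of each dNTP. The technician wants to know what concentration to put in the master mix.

Use the suggested 200 µM of each dNTP.

Ordinary nucleotide levels can cause trouble when converted DNA is captured with inversion probes, where Stoffel fragment fills a gap and Ampligase closes a circle. Correct circles compete with empty and chimeric ones, and more dNTP can yield fewer inserts. Such captures are best started at 5–50 nM for 16 hours near 50 °C, then judged by insert fraction and target coverage. Even so, only about half of an unbalanced panel may be usable. Experience differs between laboratories, so anyone using those probes should check with a sequenced titration.

The oligonucleotides here, however, are PCR primers. There is no ligation and no circle to form. Amplification also consumes far more nucleotide than a single gap fill does, so nanomolar amounts would starve it.

Prepare the mix as directed, optimize the annealing temperature, and include a no-template control. Check the product sizes, then sequence methylated and unmethylated standards alongside the biopsies to detect amplification bias. Rebalance the primers if some promoters receive too few reads.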